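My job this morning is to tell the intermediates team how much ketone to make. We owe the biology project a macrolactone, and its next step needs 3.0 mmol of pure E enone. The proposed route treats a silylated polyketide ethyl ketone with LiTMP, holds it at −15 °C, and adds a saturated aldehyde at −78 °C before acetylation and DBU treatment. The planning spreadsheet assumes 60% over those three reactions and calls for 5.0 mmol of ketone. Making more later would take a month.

Ordinarily I would divide the target by the yield, but that counts all the enone as E, and this elimination need not converge on one isomer. Holding such an enolate above −30 °C can give about 3:1 E/Z. Recooling and generous DBU offer no assurance of recovery.

The calculation I need is ketone = target / (combined enone yield × E fraction × separation recovery). Assuming the 60% holds, the warm procedure requires 3.0 / (0.60 × 0.75), or about 6.7 mmol, even with a perfect separation. Ordering 5.0 mmol would leave us about a quarter short.

I would rather fix the procedure. I will specify 2 equivalents of LiTMP at −78 °C for 30 minutes, then 20 minutes at an internal −50 °C, and recooling before the aldehyde. That should give predominantly E, making 5.0 mmol plus a normal reserve reasonable.

Since the ratio has only narrow precedent, I will take some retained ketone through all three reactions and measure the crude vinyl integrals before finalizing the request.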